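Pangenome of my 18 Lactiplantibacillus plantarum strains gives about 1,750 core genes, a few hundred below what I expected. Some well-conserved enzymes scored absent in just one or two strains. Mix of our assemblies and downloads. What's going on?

Most likely these are false absences caused by inconsistent annotation or a few poor assemblies. A strict core requires a gene in all 18 strains, as does a 99% threshold, so just 20 different genes missed per genome could cost you 360.

Mixed annotation is the first suspect, because pipelines disagree on start sites and pseudogenes. Unless you already have, reannotate every FASTA with the same Bakta version and database. Next comes assembly quality. Fragmented drafts lose genes at contig ends, while older nanopore, PacBio, 454 or Ion Torrent assemblies can carry indels that split genes. Those need polishing or replacing. Finally, strict clustering, such as Roary's default 95% protein identity, can put divergent copies into separate families. Trying 90% will show whether that matters.

The quickest check is to count, for each strain, the families missing from that strain alone. If one or two dominate, inspect them with QUAST and CheckM2. I'd question anything below 95% complete, above 5% contaminated or in more than about 200 contigs. Run FastANI too, since a mislabelled L. pentosus or L. paraplantarum will shrink the core and fall well below 95% against the type strain. If absences instead follow the source of the files, suspect annotation.

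Then take ten of the missing enzymes and search the relevant assemblies with tblastn. An intact hit means an annotation or clustering problem, a hit running off a contig means fragmentation, and a frameshift means either sequencing error or a real pseudogene. For frameshifts or no hit, mapping the reads to an intact copy should settle it. Some losses will be real, particularly in sugar utilisation, which varies widely in this species.

Rerun the cleaned set with Panaroo, which merges fragments and finds missed genes, using `--clean-mode moderate` or `sensitive` if rare plasmid genes matter. If you must keep weaker genomes, report the genes present in at least 17 of 18 alongside the strict core.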